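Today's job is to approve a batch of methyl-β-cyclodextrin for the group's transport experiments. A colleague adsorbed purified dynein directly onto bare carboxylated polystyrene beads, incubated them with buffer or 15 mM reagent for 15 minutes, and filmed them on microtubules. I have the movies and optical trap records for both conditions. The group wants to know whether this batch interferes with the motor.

The usual reading is that poorer movement means motors were inhibited or lost, which overlooks how a membrane organizes them. On purified late phagosomes, cholesterol removal can loosen dynein clusters and impair transport without releasing the motor. About half the Rab7 and flotillin leave, so blots normalized to either even suggest twice the dynein. Not every lab finds this, and on organelles I would check each protein per bead.

These motors sit directly on polystyrene, however. There is no cholesterol to extract, no membrane domain to disperse and no Rab7 to lose. I can make the straightforward comparison.

I will code the files, apply one definition of a moving bead throughout, and score motile fraction, velocity and stall force. I will also compare time above half-maximal load among stalls of similar force. Then I will decode the conditions and report each difference with its uncertainty. A reproducible decline points to a direct effect on the motor or its attachment. If performance stays within our normal control variation, I will approve the batch at this dose.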